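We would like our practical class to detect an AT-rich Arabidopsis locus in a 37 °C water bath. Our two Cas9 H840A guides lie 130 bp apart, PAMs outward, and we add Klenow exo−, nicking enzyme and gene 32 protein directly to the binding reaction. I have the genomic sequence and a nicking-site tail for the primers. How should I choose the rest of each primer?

Follow the tail with 16 flap-complementary bases, without worrying much about their Tm. Then keep matching inward beyond the protospacer until this 3′ overhang, entered alone into a nearest-neighbor calculator, exceeds 50 °C. Your AT-rich locus may need 25 bases or more.

A whole-primer Tm misleads because Klenow apparently stalls at the opposite Cas9. The resulting strand offers the second primer a partner only for its overhang, and gene 32 protein loosens even that pairing. The cutoff comes from experience, so try a few lengths before class.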